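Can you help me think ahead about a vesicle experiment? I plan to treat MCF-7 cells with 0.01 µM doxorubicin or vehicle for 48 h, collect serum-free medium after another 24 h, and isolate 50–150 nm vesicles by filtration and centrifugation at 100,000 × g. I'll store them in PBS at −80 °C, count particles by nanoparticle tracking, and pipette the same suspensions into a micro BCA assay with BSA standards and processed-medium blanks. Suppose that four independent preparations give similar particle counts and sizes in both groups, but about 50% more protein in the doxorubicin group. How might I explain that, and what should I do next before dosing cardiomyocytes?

The BCA assay was developed for soluble proteins, and assumes that copper can reach them and that little else reduces it. Vesicles raise a question on each count.

Membranes might hide luminal protein. However, these vesicles are frozen and thawed, then normally incubated near pH 11 at 60 °C for an hour, which should make them leaky. Any remaining underestimate would also affect both groups. To create the difference, control vesicles would have to conceal a third of their protein even if treated vesicles concealed none, which is unlikely.

Doxorubicin or lipids might add colour. Drug remaining from a 10 nM exposure is negligible against micrograms of protein per millilitre, and similar particle counts and sizes imply similar amounts of membrane.

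The likeliest explanation is therefore a real increase of about 50% in protein per counted particle. Stressed cells may load more cargo, or release more protein that coats or co-pellets with vesicles, which the medium blanks cannot correct for. Size-exclusion chromatography of an aliquot, followed by particle counts, protein measurement and CD9 or CD81 blots, would show whether the excess follows the vesicles. Cardiomyocytes should then receive equal particle numbers, alongside processed-medium blanks, with the protein dose recorded. Matching by protein would deliver about a third fewer particles in the doxorubicin group.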